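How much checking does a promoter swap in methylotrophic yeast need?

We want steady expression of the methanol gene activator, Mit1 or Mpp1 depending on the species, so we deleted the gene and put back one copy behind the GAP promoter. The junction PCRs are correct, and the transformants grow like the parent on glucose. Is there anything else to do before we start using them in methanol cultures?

Yes, find out how many copies you need. The native gene is sharply induced by methanol, just when GAP-driven supply can drop. With one copy, expect weaker target expression and slow growth in Komagataella phaffii, or no growth in Candida boidinii. Glucose cultures cannot reveal this.

Build verified strains with one, two, and perhaps three copies, plus the deletion complemented under the native promoter. Measure activator, alcohol oxidase, DAS, and FLD1 transcripts before transfer to methanol and hourly for four hours, since an early lead can vanish. Normalize to ACT1 and calibrate everything to the glucose-grown control.

Follow growth for several days alongside formaldehyde. Mix supernatant 1:1 with Nash reagent, incubate for 30 minutes at 30°C, and read at 410 nm against 0.04–0.2 mM standards. Take the fewest copies that match control growth and clearance.

Finally, compare transcripts after two to three hours in 0, 0.01, 0.1, and 1% methanol. Extra copies can rescue growth without restoring the normal expression peak near 0.1%, so keep the native promoter if you need that response.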